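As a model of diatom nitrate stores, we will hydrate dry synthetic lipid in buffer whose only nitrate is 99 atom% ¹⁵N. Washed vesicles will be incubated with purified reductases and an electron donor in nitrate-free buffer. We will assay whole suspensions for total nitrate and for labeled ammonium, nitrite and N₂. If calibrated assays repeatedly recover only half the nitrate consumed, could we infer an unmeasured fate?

Leaky vesicles would be most reviewers' objection, but assaying whole suspensions counts escaped nitrate too. I paused longer over the balancing of labeled products against total consumption. In living diatoms, leftover nitrate can dilute the tracer by about half, and its unlabeled products then masquerade as a missing sink.

For that to happen, there must be ordinary nitrate for the tracer to mix with. These compartments are created in the tracer solution, with no previous contents, and the incubation buffer adds none. Their enrichment is that of the stock.

The inference is sound. Compare products with consumption directly, and report such a shortfall as nitrogen in a form that your assays don't cover.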